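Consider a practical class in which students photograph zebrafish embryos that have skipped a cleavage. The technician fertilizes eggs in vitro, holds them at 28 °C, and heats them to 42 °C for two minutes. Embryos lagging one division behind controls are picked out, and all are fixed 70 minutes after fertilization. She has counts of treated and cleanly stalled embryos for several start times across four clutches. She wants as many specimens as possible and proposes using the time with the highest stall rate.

The right measure of a shock depends on what the embryos must do afterward. Stall rates mislead when the aim is to raise larvae, because many embryos that stall cleanly are abnormal or dead a day later. Their health depends on the stage heated. Tolerance is best in the brief interval after pronuclear fusion and before first prophase, near 18 minutes at 28 °C, and counting stalls will not reveal that interval.

Here, however, every specimen is fixed at 70 minutes. Later survival has no bearing on the class, and a clean stall is itself the desired product. The technician's proposal is correct.

For each clutch and start time, she should divide the number of clean stalls by the number treated. Embryos with irregular cleavage or acellular patches count as failures and remain in the denominator. She should then average these fractions across clutches and choose the highest, checking that one unusual clutch does not account for its lead. If two times perform about equally, she can use whichever suits the class schedule.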